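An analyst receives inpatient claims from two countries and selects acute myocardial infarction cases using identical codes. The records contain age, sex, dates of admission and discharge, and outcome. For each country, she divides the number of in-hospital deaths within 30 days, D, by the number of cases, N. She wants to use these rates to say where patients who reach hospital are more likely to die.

**1. What must she establish before comparing the rates?**

She must learn how each country bills deaths soon after arrival. Those billed as outpatient visits never enter inpatient claims, which flatters that country. Roughly a quarter of hospital infarction deaths can fall on the arrival day, so a much smaller day-zero share is a warning.

**2. What should she calculate if the rules differ?**

If she can obtain emergency records, she should count unadmitted patients who died with infarction listed first, E, and use (D + E)/(N + E) wherever they were omitted. Otherwise, she should use (D − D0)/(N − N0) in both countries. N0 counts everyone admitted and discharged on one date, dead or alive, and D0 counts those who died. She should present conventional and aligned ratios together, standardized by age and sex.

**3. What remains uncertain afterwards?**

Exclusion understates absolute mortality and misses brief overnight stays. Any remaining gap could reflect severity, coding, stay length or prehospital deaths as well as care. Support for these corrections is limited to one country pair, so she should check that they agree where possible.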